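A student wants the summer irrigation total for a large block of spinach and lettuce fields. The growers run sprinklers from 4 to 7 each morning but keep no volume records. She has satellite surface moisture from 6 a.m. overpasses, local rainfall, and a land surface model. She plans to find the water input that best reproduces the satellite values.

Each day's water arrives within just three hours.

**Question 1. Why might a constant modeled input mislead her, even with a different overpass time?**

Pulses can leave modeled soil wetter averaged over the whole day, probably because less evaporates. A constant input then needs extra water to match the observations. Her total could be about half too high while weekly correlation remains excellent.

**Question 2. How can she gauge her own risk?**

Evidence differs among labs, so she should run equal water under both schedules and compare mean moisture at overpass times. Varying the total gives S = Δmoisture/Δirrigation, and her error is roughly (pulsed moisture − constant moisture)/S. Even 0.01 cm³/cm³ can mean 20% or more.

**Question 3. How should she estimate the total?**

She should simulate about 100 amounts per 16–24-day window, all delivered from 4 to 7 a.m. Each run gets weight exp(−Σ(observed − simulated)²/(2σ²)), where σ is the observation error standard deviation. She normalizes the weights, subtracts rain from the weighted mean input, resamples states for the next window, and sums the windows.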